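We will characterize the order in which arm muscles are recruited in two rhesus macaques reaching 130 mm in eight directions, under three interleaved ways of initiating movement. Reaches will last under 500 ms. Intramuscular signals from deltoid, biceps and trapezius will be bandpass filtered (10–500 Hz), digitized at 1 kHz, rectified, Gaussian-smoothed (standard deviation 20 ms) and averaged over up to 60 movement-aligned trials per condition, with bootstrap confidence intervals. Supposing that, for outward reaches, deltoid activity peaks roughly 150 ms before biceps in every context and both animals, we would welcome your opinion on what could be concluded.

Each step can be checked for its ability to shift one muscle relative to another by 150 ms. Intramuscular electrodes sample locally and can pick up movement artefact, but the high-pass filter removes much of that. Shared filtering delays the channels similarly. Sampling at 1 kHz may alias some signal near 500 Hz, which barely affects the timing of a rectified envelope.

Gaussian smoothing lowers and widens bursts, making onsets appear earlier by perhaps a few tens of milliseconds. However, the kernel is symmetric and about 47 ms wide at half height. It leaves symmetric peaks in place and moves skewed ones by roughly 10–20 ms, whereas the separation is 7.5 standard deviations. Averaging movement-aligned trials also broadens bursts when reach durations vary, but is very unlikely to create such a large, consistent lag.

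The supported conclusion is that, for outward reaches in these two animals, deltoid peaks roughly 150 ms before biceps, and this sequence is preserved across all three ways of initiating movement. That fits deltoid propelling the arm and biceps contributing later, plausibly to braking. The finding concerns peak activity, so a claim about which muscle first switches on would need onsets measured separately.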